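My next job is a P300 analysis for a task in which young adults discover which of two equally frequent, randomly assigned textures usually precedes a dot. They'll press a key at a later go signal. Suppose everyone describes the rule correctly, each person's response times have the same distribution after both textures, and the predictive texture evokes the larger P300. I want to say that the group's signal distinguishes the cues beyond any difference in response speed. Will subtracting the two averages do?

The P300 to one and the same predictive cue can be larger before fast responses than before slow ones. That matters when people who know the rule respond sooner after that cue, because the subtraction then mixes cue type with speed. Results on this vary from lab to lab, so with such data I'd check for myself, using trials paired on response time, equally small unmatched sets, and a fast-versus-slow split.

Here, though, each person's response times are distributed identically for the two textures. Both averages contain the same mixture of quick and slow trials, so they're already effectively matched. Whether the P300 reflects preparing or merely noticing an important cue, unequal response speed can't account for this difference. Pairing trials would fix nothing and could cost me data.

I'll take the late trials, average parieto-occipital amplitude from 300 to 600 ms after each texture, and subtract low probability from high for each person. Then I'll report the group difference and its confidence interval as cue information beyond response speed.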